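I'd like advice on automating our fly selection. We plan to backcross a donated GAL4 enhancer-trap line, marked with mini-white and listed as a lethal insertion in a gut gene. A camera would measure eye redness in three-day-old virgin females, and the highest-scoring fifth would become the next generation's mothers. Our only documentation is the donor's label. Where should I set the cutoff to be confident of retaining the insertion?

No redness cutoff can give you that confidence. The camera measures pigment, and mini-white makes pigment from sites all over the genome. A stock can contain a second, darker insertion that separates during backcrossing, in which case your top fifth could steadily lose the intended one. Both can be homozygous lethal, so lethality would not expose the swap. This is known from one P{lacW} stock, and it doesn't tell us whether yours has an extra insertion or which shade would be right.

Use the camera to sort all pigmented females into whatever shade groups appear. Backcross each group separately to white-eyed males for six or more generations. Then test single flies by PCR, pairing a primer in the transposon with one in the flanking gut gene. Include a transposon-internal reaction and a genomic control, and run the donor stock and recipient strain alongside. If a group is only partly positive, first try rebuilding it from single positive founders.

Drop the top-fifth rule, and keep the line with the junction product whatever its redness score.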